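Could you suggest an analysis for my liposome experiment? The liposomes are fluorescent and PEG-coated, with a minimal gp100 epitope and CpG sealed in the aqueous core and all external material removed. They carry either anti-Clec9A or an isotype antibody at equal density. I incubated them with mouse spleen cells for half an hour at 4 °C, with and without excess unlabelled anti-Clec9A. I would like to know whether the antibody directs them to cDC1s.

Your existing tubes will answer that. Short epitopes and CpG can mislead when they are coupled to an antibody and exposed, because they may then attach to dendritic cells regardless of the receptor. Each cargo would need its own competition test in that case. Yours are inside the liposomes, out of reach of the cell surface, so use the standard analysis. Gate cDC1s and cDC2s, subtract each population's background median, and compare the two coatings. Conclude that targeting works if anti-Clec9A preferentially raises cDC1 fluorescence and unlabelled antibody returns it to the isotype level.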